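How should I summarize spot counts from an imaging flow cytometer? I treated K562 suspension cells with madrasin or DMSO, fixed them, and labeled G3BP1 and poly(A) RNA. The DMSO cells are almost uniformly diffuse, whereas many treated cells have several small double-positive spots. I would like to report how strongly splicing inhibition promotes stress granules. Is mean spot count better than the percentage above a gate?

**Best answer:** Neither supports that claim yet. Both labels also mark other assemblies, and a DMSO baseline near zero cannot reveal a decrease. Splicing inhibition actually suppresses canonical stress granules.

Your most useful change is to run four tubes: vehicle and drug, each with and without 0.25 mM arsenite for the final 30 minutes. Compare percent positive and spot area between the stressed tubes at several pretreatment times. Repeat with pladienolide B (0.5 μM, 24 hours), and with thapsigargin as the stressor. Titrate for K562, since these conditions rest mainly on one cancer line.

Also identify your spots, using arsenite alone as the positive control. Score eIF3b, eIF4B and RPS6 enrichment separately, by confocal line profiles if the cytometer cannot resolve it. Try cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM, 3 hours), and blot for phosphorylated over total eIF2α.

Madrasin puncta lack those three proteins, withstand both drugs and arise without extra phosphorylation. If yours match overall, call them "stress-like granules", and do not assume that altered splicing produced them.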